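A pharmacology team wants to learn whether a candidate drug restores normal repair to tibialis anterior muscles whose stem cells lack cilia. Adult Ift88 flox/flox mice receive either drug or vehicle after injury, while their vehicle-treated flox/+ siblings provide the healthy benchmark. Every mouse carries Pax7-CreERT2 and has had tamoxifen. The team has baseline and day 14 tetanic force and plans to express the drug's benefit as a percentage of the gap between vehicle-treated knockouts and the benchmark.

Question 1: Would reaching this benchmark demonstrate normal repair?

Answer: It would not. The siblings have lost one Ift88 allele in their muscle stem cells, which can itself reduce ciliation and regeneration. They are a partial-loss group, so the target may be too low.

Question 2: How would that distort the percentage?

Answer: If heterozygotes have a fraction h of the knockout deficit and form a fraction p of the benchmark, the gap shrinks to (1 − ph) of its true size. Here p = 1. Supposing h = 0.5, the gap is halved, and a drug that repairs half the real deficit appears to give complete rescue.

Question 3: What should the team change?

Answer: It should intercross flox/+ mice, with one parent carrying Cre, and repeat the experiment using Cre-positive +/+ littermates given tamoxifen and vehicle as the benchmark. Evidence for the one-copy deficit is sparse, and its size may differ among limb muscles. A separate heterozygous group lets the team estimate h as (control − heterozygote)/(control − knockout), using vehicle-treated means.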